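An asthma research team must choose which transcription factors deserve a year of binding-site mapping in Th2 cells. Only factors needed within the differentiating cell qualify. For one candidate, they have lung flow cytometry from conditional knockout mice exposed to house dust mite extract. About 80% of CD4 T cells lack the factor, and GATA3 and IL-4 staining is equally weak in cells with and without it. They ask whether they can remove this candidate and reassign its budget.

The budget decision depends on how two populations come to look alike. As a rough model, write a cell's response as R = C × S, where C is its own competence and S is the IL-4 signal it receives. Responding T cells supply much of S.

If the factor is essential, deletion lowers C in most cells and thereby lowers S for every cell. Both populations then sink toward background. If the factor only helps cells supply their neighbors, S falls and the data look the same. Dropping the candidate could therefore discard exactly the kind of factor the team wants.

First, compare the undeleted cells with those of separate, equally exposed control mice. If they are impaired, S needs restoring before C can be judged.

Adding wild-type marrow provides producers. With mutant share m and deletion efficiency d, the deleted fraction is md, leaving 1 − md intact. Setting m to 0.5 lifts this from 20% to 60%. Accordingly, reconstitute irradiated CD45.1 hosts with equal amounts of CD45.1/CD45.2 control and CD45.2 mutant marrow, and wait at least eight weeks before exposure.

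Gate live single CD4+ T cells, exclude the host, and separate the donors. Stain for the factor, since undeleted cells dilute the mutant phenotype. Measure GATA3+ IL-4+ frequency, then distinguish differentiation from output using the GATA3-high to GATA3-low ratio and IL-4 within each gate. Verify a robust control response against control-only chimeras, lowering m if necessary.

Both donors now share an adequate S, so a paired test within mice compares C. Fund the mapping if mutants remain impaired. Reassign the money if both respond normally, and defer if both fail. Culture with added IL-4 cannot substitute, because it may bypass the requirement.

Evidence for this model is limited, and IL-4 shortage is inferred. Genotype sorted factor-positive cells to check whether unnoticed allele loss explains their weakness.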